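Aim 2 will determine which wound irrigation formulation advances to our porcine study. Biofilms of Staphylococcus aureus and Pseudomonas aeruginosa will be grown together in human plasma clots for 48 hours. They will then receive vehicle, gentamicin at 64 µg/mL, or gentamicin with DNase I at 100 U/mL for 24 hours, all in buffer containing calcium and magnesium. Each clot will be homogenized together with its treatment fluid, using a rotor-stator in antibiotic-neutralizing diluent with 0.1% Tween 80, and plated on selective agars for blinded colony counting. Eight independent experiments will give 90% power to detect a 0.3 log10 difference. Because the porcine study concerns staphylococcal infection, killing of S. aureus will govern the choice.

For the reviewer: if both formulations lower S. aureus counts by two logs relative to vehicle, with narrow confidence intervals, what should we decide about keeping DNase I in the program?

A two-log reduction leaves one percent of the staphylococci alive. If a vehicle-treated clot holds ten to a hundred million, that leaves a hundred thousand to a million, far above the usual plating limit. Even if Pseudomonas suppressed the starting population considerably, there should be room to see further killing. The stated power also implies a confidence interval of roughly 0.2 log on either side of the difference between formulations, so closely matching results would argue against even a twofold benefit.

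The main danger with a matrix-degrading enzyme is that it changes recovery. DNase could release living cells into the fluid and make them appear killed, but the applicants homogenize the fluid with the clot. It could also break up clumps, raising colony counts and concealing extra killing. Does anything in the design show that homogenization removes this difference? A rotor-stator breaks up a clot, but staphylococcal clusters only a few micrometers across may survive it, even in Tween. Each gives one colony, however many living cells it holds. If DNase reduced the average cluster from ten viable cells to two, counts would rise fivefold and completely hide an additional 80% kill. That is 0.7 log, more than twice the difference the study is powered to detect, and replication would only measure the biased count more precisely.

I would therefore not drop DNase I on this result. The applicants should add an arm with DNase alone, where a rise over vehicle would suggest dispersal, and examine the plated homogenates from every arm under the microscope for cluster size. If counts remain equal in comparably dispersed suspensions, they can advance gentamicin alone. Until then, they will have shown equal recovery of colonies, with extra killing neither demonstrated nor excluded.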